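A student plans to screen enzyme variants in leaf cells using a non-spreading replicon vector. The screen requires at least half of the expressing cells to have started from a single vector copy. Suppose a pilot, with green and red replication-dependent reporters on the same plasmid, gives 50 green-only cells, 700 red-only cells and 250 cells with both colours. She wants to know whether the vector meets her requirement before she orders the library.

Question 1. What would a hasty calculation get wrong?

It would approve the vector. Assuming equal colour shares, 25% doubles gives a mean founder number of λ = 4 artanh(0.25) = 1.02. The single-founder fraction among expressing cells, λ/(exp(λ) − 1), then comes to about 57%. However, replicons delivered together need not establish equally, and here many red-only cells hide several red founders.

Question 2. How should she calculate λ?

She should estimate each colour separately. With independent Poisson founders, the fraction of red-positive cells lacking green is exp(−λg), and vice versa. Thus λg = ln(1 + doubles/red-only) = ln(1 + 250/700) = 0.31, and λr = ln(1 + doubles/green-only) = ln(1 + 250/50) = 1.79. Their sum is 2.10, with green supplying about 15%.

Question 3. Does the vector qualify?

It does not under these conditions. At λ = 2.10, only about 29% of expressing cells have a single detectable founder. She should bootstrap whole leaves for an interval, since the scarce green-only cells limit her precision.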